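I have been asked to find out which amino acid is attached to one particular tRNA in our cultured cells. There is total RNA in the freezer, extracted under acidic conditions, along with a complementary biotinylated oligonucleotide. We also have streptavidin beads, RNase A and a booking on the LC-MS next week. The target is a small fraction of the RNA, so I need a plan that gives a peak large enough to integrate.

I will pull the tRNA out, digest it on the beads and detect the released acyl-adenosine. My instinct is to be generous with beads, but the product also has to leave the pellet. In a digest of about 20 µl, doubling an already sufficient amount can cost more than half the signal. Poorer digestion is suspected, though sticking or trapping could contribute. Bead mass therefore comes first.

1. I calculate milligrams of beads as 1.25 × probe (pmol) ÷ rated oligonucleotide capacity (pmol/mg). For 500 pmol and a rating of 1,250 pmol/mg, I need 0.5 mg.
2. I hybridize the probe with 250 µg of RNA in 500 µl of 2× SSC, pH 4.8, for an hour at 50°C. Then I cool, capture and wash in that buffer.
3. I resuspend the beads in 10 µl of buffer and add 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). After ten minutes at room temperature, I quench with 2.2 µl of 50% trichloroacetic acid.
4. I centrifuge, take a fixed aliquot and add a fixed amount of leucine-enkephalin for LC-MS. I measure the remaining supernatant too, since retained wash buffer varies.
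5. I sum the 2′ and 3′ isomer areas, divide by the standard's area, and multiply by total supernatant volume over aliquot volume.

Controls without RNase or with an unrelated probe should show no product. If my real peak is small, I will raise the RNA input first, since extra probe has no clear benefit.

The evidence for the bead penalty is narrow, and my calculated mass is only a starting point. I will split one preparation across half, once and twice that mass in triplicate, choose the smallest giving nearly the best signal, and then hold both beads and RNA constant.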